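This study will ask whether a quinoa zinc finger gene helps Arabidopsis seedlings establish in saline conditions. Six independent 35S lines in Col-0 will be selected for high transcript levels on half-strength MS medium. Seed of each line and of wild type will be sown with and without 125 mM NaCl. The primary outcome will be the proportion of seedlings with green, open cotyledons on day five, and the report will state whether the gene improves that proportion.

Interpretation of the primary outcome will depend on expression during salt exposure. Selection on unsalted medium cannot establish this: 35S-driven SmAP2-17 from willow loses much of its transcript in Col-0 on 100 mM NaCl, which is the likely reason its protection goes unseen. We will check whether our construct declines too.

Sampling. All six lines and wild type will have three biological replicates on each medium. RNA will come from parallel plates, sown from the same seed batches and harvested on day five, so that dose and timing match the assay.

Calculation. We will run qRT-PCR using reference genes confirmed to be stable at 125 mM NaCl. For each transgenic sample, ΔCt will equal the transgene Ct minus the mean reference Ct. For each line, retention will equal 2^−(mean ΔCt with salt − mean ΔCt without salt). Values near one will indicate stable expression, and decreases will be assessed against replicate variation.

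Choice of lines. If some lines maintain expression, follow-up will begin with those showing the lowest ΔCt on salt.

Investigation of a general decline. If every line falls, we will test an unrelated reporter flanked by the same promoter and terminator. A reporter that also falls will point to those elements, and one that holds will point to the quinoa transcript. In the latter case, we will search for sites complementary to salt-induced Arabidopsis microRNAs, which are one possible cause, and disrupt them by synonymous substitution. This is a workable option with no established advantage over other remedies. New recoded lines will be assayed with native lines and wild type on both media, recognising that insertion site, seed batch and initial expression may also differ.

Reporting. Each line's retention will be tabulated beside its greening score. An absence of benefit accompanied by a decline across lines will be declared inconclusive. We will conclude that the gene is ineffective in this assay only where its transcript is maintained.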